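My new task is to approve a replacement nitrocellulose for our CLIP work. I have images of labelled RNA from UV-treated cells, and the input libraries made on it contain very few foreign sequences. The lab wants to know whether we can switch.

A membrane with little RNA of its own can still retain more non-crosslinked sample RNA. Depending on the product, I should expect around a tenth of the signal, occasionally a fifth or more, though evidence is limited. I will run matched UV and no-UV immunoprecipitates on both products. Dividing no-UV by UV signal in the excision region, unsaturated and background-subtracted, estimates that share. Retention seldom changes input-normalized enrichment much, so before refusing the replacement I will check whether libraries agree between membranes as well as between replicates.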